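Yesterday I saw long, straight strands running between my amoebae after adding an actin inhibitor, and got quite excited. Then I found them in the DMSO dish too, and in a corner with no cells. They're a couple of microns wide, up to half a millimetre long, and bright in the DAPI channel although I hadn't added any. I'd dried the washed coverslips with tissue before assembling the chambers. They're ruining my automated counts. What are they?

They're almost certainly lint from the tissue. Paper sheds cellulose fibres and finer fragments, which often contain brighteners that glow in the DAPI channel. Finding them in DMSO and away from cells rules out a drug effect.

1. Confirm it by imaging two cell-free chambers, one with a wiped coverslip and one with an unwiped one. If both have strands, filter your medium and rinse the chamber parts.
2. From now on, rinse coverslips in filtered water, then ethanol, and air-dry them in a covered rack.
3. Rescue existing counts by thresholding the DAPI channel, dilating the mask slightly and excluding those objects. Where you have no DAPI image, filter by length and require both ends to finish on cells. Apply identical rules to both conditions and check a few fields by eye.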